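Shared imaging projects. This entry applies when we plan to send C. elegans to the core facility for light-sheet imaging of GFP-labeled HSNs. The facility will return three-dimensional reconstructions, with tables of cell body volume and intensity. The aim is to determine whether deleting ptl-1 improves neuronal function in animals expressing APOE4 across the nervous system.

1. Request axon tracings from soma to vulva. Kinks there track egg-laying failure, whereas the standard tables mislead because the deletion itself changes soma appearance.

2. Send control, deletion-only, APOE4 and combined strains, so the deletion's own effects are visible.

3. Treat all of them with FUdR from mid-to-late L4, since internal larvae might distort the tracings.

4. Book adult day 3, when the difference has developed, for 80–100 worms per genotype.

5. Use only side-lying worms and score coded lateral views, because the shape rules assume that orientation.

6. Accept one ventral segment or a two-segment right angle. Flag anterior hooks, extra turns near 90° and atypical stretches near 45°. Compare flagged fractions by chi-squared test.

7. List blebbing, beading and lost processes or cells separately, as these also track egg-laying failure. Both genetic changes dim GFP, so confirm loss independently, starting with an attempt by DIC.

8. Count internal hatching in fertile siblings to validate the scores on this instrument. Report rescue from images only when they reproduce that genotype order.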